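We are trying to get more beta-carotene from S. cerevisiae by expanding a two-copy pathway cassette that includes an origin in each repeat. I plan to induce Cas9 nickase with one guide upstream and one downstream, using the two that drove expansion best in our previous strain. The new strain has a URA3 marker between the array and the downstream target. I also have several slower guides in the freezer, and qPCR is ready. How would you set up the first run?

Start by measuring every guide alone in the new strain. The marker has moved your downstream target away from the repeats, so its old ranking may no longer apply.

You are looking for unequal partners. If both favorites remain strong, together they may fall short of additivity or produce no expansion. In that case, keep the better one and choose an opposing freezer guide with about a third to half of its rate. If the downstream favorite now does almost nothing, keep it in the experiment, because such a guide can greatly amplify a strong upstream nick.

Grow each candidate pair, its individual guides and a no-guide control in triplicate, inducing for about three days. Count generations by adding log2(final density / initial density) across passages, and divide the qPCR copy gain by that total. Advance the pair with the highest rate. This advice rests on only a few pairs, so let your comparison decide.

Finally, verify tandem structure with long reads and pick clones by carotene yield, which may peak at an intermediate copy number.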